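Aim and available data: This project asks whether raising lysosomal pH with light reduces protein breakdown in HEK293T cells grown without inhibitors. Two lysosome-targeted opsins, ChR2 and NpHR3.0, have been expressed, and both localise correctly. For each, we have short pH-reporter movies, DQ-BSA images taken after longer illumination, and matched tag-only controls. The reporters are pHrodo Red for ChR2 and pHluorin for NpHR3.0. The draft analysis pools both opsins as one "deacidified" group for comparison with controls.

Analysis: The opsins will be analysed separately, with NpHR3.0 stimulated at 594 nm as the test of raised pH. ChR2 is expected to acidify these lysosomes despite its proton permeability, because it alkalinises them only when V-ATPase is blocked. Pooling could therefore cancel opposite effects.

Direction will be established before degradation is examined. Each background-subtracted trace will be divided by its prestimulation value, and matched controls must remain flat. Brighter pHluorin means higher pH, whereas brighter pHrodo means lower pH, so two rising traces would indicate opposite changes. Any unexpected direction will prompt a repeat with bafilomycin A1, with reversal taken to implicate the pump.

DQ-BSA signal will then be compared with each opsin's own control, using independent cultures as replicates. We expect less degradation with NpHR3.0 and more with ChR2. A single cathepsin assay will not substitute, since B and L respond oppositely.

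These expectations rest on little replication. Short, uncalibrated movies will not support claims about pH units or sustained shifts, and contributions from voltage and other ions will remain unresolved.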